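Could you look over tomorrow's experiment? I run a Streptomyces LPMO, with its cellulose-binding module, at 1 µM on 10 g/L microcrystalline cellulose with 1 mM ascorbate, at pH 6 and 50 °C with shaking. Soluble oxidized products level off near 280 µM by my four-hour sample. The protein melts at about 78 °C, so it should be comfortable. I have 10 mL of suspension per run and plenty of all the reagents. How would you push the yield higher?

The natural first move is another 1 mM ascorbate, with extra enzyme for good measure. Hold back the ascorbate. Enough can remain after four hours of warm shaking for fresh enzyme alone to restart the reaction, and a second dose can reduce what that enzyme makes, probably through excess hydrogen peroxide. Your melting temperature is little reassurance, because an LPMO can fail far below it, apparently by oxidizing itself.

1. Sample at two and four hours to confirm that production has stopped.
2. Divide product by starting ascorbate. A cleavage uses about one ascorbate, so a value near one would suggest exhaustion. Yours is 0.28, which leaves room for a reserve, although side reactions also take a share.
3. Remember that filtration misses oxidized sites on the solid. With a binding module at your loading, most product may be soluble, but this varies between enzymes.
4. Dispense five well-mixed 1 mL portions. Leave one as the control. To the others add 1 µM enzyme, 1 mM ascorbate, both together, or 10 g/L cellulose with 1 mM ascorbate. Use copper-loaded enzyme from which excess copper has been removed.
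5. Shake for about 20 hours at 50 °C. Filter, treat the filtrates with endoglucanase, and quantify oxidized dimers and trimers by chromatography.
6. Correct each result for dilution and subtract the control.

If enzyme alone gives a gain and neither enzyme-free addition does, your LPMO had been inactivated. The comparison that matters most is then enzyme alone against enzyme plus ascorbate. Unless the pair wins, give your batches only 1 µM fresh enzyme.

The evidence for this behavior covers few enzymes, and the peroxide explanation is an inference, so let your own tubes decide. Repeat the test before another round, because the ascorbate will eventually run out.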